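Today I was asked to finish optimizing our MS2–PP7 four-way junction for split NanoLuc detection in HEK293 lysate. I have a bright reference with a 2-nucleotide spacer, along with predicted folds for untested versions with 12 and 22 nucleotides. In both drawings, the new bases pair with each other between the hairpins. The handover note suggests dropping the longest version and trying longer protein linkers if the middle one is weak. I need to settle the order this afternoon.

The new bases pair with each other, so ten added nucleotides make only five helical steps. Using rotation = added nucleotides/2 × 33 degrees, I get 165 degrees for the middle version and 330 for the longest. A half turn can abolish light, and longer linkers are unlikely to restore it. Nearly a full turn should only dim it through distance. I am keeping the 22. The conversion has support from just one scaffold family, so I will order intermediate lengths too and see whether signal falls and returns.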